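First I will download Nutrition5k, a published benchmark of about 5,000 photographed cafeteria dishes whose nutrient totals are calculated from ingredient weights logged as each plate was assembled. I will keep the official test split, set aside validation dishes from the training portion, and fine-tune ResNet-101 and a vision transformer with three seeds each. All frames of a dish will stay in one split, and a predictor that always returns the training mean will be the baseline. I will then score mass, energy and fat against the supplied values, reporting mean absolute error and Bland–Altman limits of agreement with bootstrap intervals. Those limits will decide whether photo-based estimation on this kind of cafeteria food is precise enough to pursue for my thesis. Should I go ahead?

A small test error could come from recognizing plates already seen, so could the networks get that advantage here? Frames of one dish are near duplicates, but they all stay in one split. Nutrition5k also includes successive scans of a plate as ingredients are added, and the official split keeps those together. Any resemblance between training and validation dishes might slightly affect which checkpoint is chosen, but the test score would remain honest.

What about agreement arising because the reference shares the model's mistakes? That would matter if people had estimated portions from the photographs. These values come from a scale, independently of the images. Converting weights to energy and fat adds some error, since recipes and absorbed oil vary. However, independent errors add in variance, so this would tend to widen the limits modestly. That assumes the weights were logged correctly, though. Across thousands of plates, might a decimal have slipped or a tare been missed? Such a mistake would pass into mass, energy and fat together. Suppose there are 500 test dishes with an error standard deviation of 50 grams. One label wrong by 5,000 grams adds about 50,000 to a variance of 2,500, stretching the limits from roughly ±100 to ±450 grams. Mean absolute error rises by about ten grams. Every seed would meet the same record, and the bootstrap would only resample it.

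The description cannot tell me whether such records are in this split, but sorting dish totals and ingredient weights would quickly reveal impossible portions.

Go ahead only after auditing the labels, before seeing any predictions. Check implausible entries against their photographs, and correct or exclude only demonstrable mistakes. Report results with both original and corrected values, letting the corrected limits decide the thesis. I am sure a few gross errors could reverse that decision, which makes the audit worthwhile.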